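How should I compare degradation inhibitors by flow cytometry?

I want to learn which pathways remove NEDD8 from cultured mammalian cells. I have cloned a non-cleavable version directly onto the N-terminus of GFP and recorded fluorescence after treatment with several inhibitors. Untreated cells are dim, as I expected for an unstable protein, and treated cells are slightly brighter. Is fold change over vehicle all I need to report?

Small shifts are what a mostly dark fusion produces, even when substantially stabilized. Your direct junction suppresses GFP fluorescence in mammalian cells, so those fold changes understate accumulation.

Separate the domains with eight residues, which can recover fluorescence without sacrificing rapid turnover. Evidence across hosts is thin, so validate in your own cells. Apply 10 µM MLN7243 for two to three hours and calculate Δmean fluorescence/Δband intensity, each treated minus untreated, using a linear-range GFP blot. Include a reliably fluorescent, destabilized GFP on that membrane. If yours falls severalfold short, redesign the spacer or quantify by blotting.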